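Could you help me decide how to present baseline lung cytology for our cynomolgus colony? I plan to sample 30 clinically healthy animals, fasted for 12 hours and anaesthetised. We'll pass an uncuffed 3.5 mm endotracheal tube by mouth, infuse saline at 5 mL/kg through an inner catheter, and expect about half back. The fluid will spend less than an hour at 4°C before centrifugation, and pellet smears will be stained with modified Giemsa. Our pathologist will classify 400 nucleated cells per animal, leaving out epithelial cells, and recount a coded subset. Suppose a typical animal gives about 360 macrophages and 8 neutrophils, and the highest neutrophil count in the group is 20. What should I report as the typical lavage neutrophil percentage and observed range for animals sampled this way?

The uncuffed tube passed through the mouth is the detail to consider, because it can carry oral material down and does not seal the trachea. To distort your differential, though, that material would have to contribute an appreciable number of leukocytes. In healthy, fasted animals it is mostly squamous cells and bacteria, and you are excluding epithelial cells from the count. The inner catheter also limits contact with the upper airway. Any leakage would mainly reduce the volume recovered, and a return of about half with 90% macrophages fits a good sample of the lower airways and alveoli. The counts can therefore be taken at face value.

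Report a typical neutrophil proportion of 2% (8 of 400) and an observed maximum of 5% (20 of 400). The lower end of the range is your lowest animal's count divided by four. You have not given that count, so do not enter zero unless you actually observe it.

Use the median as the typical value, since low percentages tend to be skewed to the right, and give the interquartile range alongside the minimum and maximum. Whole or half percentages are precise enough, because a count of 8 carries a sampling error of roughly 3 cells, or 0.7 percentage points.

If 8 is the median count, the wording could be: "In 30 clinically healthy, anaesthetised cynomolgus macaques lavaged with saline at 5 mL/kg through an oral endotracheal tube, neutrophils made up a median of 2% of non-epithelial nucleated cells (observed range [minimum] to 5%), and macrophages about 90%. Differentials were based on 400 cells per animal in pellet smears stained with modified Giemsa."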